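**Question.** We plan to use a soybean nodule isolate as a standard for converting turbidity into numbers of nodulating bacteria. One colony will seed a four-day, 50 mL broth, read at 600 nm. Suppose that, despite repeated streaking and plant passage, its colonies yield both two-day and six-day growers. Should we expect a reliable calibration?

**Model answer.** The plan equates one object with one kind of individual, although attached individuals can pass through a separation together. In single-cell sequencing, apparent hybrid cells are often probably two neighbours still joined.

Here the colony may contain a slow nodulator and a fast companion, probably clumped. If the companion cannot nodulate, its turbidity will make us overestimate the nodulators.

The persistence of both types, even through nodules, doesn't demonstrate dimorphism, so suspect a mixture. Before calibrating, vortex a colony at maximum speed for five minutes in buffered sodium deoxycholate, at a dilution checked to spare both types. Dilution-plate for at least a week, test whether descendants breed true, and compare their fingerprints. Inoculate plants with each line alone, beside uninoculated controls, and calibrate with a nodulating line that returns only its own type.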